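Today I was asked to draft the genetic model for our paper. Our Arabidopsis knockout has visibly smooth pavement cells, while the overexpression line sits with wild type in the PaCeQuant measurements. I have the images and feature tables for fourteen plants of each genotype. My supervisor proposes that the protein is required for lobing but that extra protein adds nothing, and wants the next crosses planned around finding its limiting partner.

The search for a partner rests entirely on the overexpressor being unchanged. Yet automated segmentation can overlook big, heavily lobed cells, exactly the ones extra protein might produce. The knockout offers no reassurance, since it only proves we can see reduced lobing. Testing individual features from the same tables would inherit any omissions.

So the crosses wait until I have sampled independently. I will mask the genotypes, put a corner-to-corner line on every image, and outline each whole, sharp cell it meets in ImageJ, aiming for 60 to 100 or more per genotype. That gives me area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Support for this bias is limited, so I will check which of my cells PaCeQuant lost or fragmented and whether they are the elaborate ones. If so, or if the plant-level genotype effects differ between methods, my outlines become the basis of the model. I will write that extra protein adds nothing only if their confidence interval excludes a meaningful increase in lobing.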